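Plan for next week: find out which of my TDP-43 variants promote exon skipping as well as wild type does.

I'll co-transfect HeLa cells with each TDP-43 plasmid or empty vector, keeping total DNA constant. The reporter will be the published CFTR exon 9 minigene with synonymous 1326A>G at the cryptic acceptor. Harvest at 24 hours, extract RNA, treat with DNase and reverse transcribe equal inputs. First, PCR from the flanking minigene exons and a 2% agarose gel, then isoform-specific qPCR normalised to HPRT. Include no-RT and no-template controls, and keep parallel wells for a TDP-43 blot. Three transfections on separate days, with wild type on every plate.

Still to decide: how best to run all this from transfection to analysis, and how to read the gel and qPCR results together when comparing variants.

Use one reporter master mix, matched cell density and equal TDP-43 plasmid doses. Keep the flanking PCR below plateau, and confirm that the junction-specific qPCRs have similar efficiencies and clean controls.

The gel should show included and skipped products about 183 bp apart. Use of the cryptic acceptor would give an intermediate band, but the substitution is there to suppress that, and the gel will show whether it does. Shorter products amplify preferentially, so qPCR should supply the numbers.

HPRT corrects for RNA input but not for reporter delivery. Taking the skipped-to-included ratio within each sample cancels both. Endogenous TDP-43 will cause some skipping, so empty vector sets the baseline. Compare log ratios with that day's wild type, treating the three days as the replicates.

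A variant performs like wild type if it raises the ratio above baseline to a similar extent, with a matching gel shift and comparable protein on the blot. Less skipping at comparable protein means impaired activity, whereas less skipping with less protein needs a repeat at matched expression.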